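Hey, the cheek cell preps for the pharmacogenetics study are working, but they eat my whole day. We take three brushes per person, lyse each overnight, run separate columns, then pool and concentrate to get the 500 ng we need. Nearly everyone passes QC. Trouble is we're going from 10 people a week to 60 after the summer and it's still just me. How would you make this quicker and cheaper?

I'd replace the three brushes with one large flocked swab, lyse for an hour and extract with magnetic beads in a plate. A well-taken swab usually gives a microgram or more, so you can drop the pooling and concentrating, and 60 people become one half-day batch.

1. Have participants avoid food and drink for 30 minutes, then rub each cheek firmly for 30 seconds with the same swab.
2. Snap it into a barcoded tube containing about 500 µL of stabilising lysis buffer compatible with your kit, so samples can wait for the weekly run.
3. Add 20 µL of proteinase K (20 mg/mL) and shake at 56 °C for an hour. Squeeze out the swab, since it holds a good share of your lysate.
4. Transfer to a deep-well plate, include a blank, and purify with a multichannel pipette and plate magnet. You don't need a robot at this scale.
5. Elute in 50 µL and quantify with a fluorescent dye, because absorbance overestimates buccal DNA. You need 10 ng/µL to reach 500 ng.

Before the summer, run both methods on 10 to 12 people, alternating which goes first. Compare the lowest yields and the genotype calls, especially CYP2D6 copy number if you measure it, as that is sensitive to DNA quality. Collect a spare swab from everyone and extract it only on failure, which is much cheaper than recalling people.

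If too many fall short, or you need long fragments, use 2 mL of saliva in a stabilising kit. It typically gives tens of micrograms, although the kits cost more. If your ethics approval ties you to brushes, lyse all three together and load the lysate onto one column in successive spins, which cuts column use by two thirds straight away.

It's also worth asking whoever runs the genotyping whether 500 ng is really necessary, as many platforms need 200 ng or less.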